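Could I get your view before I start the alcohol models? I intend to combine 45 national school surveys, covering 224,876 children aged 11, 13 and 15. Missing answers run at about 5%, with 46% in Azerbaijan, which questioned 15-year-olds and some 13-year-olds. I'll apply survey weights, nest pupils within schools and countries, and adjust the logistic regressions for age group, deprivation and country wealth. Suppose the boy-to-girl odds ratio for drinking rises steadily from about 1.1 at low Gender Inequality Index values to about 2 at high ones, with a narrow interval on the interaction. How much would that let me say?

Dropping incomplete answers does more than tidy the data, because it selects who represents each country. In Azerbaijan, nearly half are missing and the sample is older. Age adjustment handles the difference in overall drinking, though not an age-dependent gender gap or selective silence among girls. Still, this is one country in 45. Even an error of 0.5 in its log odds ratio, near the end of the index range, would shift the fitted rise by roughly 0.05–0.1, against a total of about 0.6. It could hardly create a steady gradient, and a refit without it would confirm that.

Weighting restores population composition, but nesting by random intercepts alone assumes that countries have no gender-gap variation beyond the index. That can make the interval too narrow. With a plausible residual country scatter of 0.2 in log odds, the standard error of the rise would be roughly 0.1–0.15. A random gender slope or country-clustered interval is therefore appropriate, and the trend should survive it.

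Adjusting for wealth accounts for its association with overall drinking, but leaves its association with the gender gap untouched unless a gender-by-wealth term is included. This limits explanation without undermining the description.

The result would support saying that boys' excess in reported drinking is larger in more gender-unequal countries, going from near parity to about twice the odds. It would not establish causation, twice the prevalence, or whether boys drink more or girls less. Predicted prevalences by gender would settle that last point.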